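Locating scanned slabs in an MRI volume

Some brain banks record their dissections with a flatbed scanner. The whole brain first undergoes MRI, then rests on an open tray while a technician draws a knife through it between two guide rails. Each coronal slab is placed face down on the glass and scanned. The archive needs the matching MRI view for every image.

Rails steady the blade, but the tissue remains free. The fissure can gape or close, and one hemisphere probably creeps forward, so a flat face may lie at two MRI depths. Fitting one smooth sheet misplaces the tissue near that step.

Build separate left and right 3D masks, and reduce the grayscale image to MRI resolution. For each mask, use a bounded, gradient-free optimizer to minimize the summed distance between modality independent neighborhood descriptors (MIND), which compare pixels with their neighbors. Proceed through rigid, affine and in-plane fits, the last using about 32 control points with Gaussian interpolation. Then release all three displacement components simultaneously, letting depth replace false sideways corrections. A 3 mm depth cap is too tight, as roughly twice that may be needed.

Merge the results as T = wT_left + (1 − w)T_right, tapering w from one on the left to zero on the right. This taper is untested, and the case for merging is visual, so inspect the callosum, exclude folding, and measure error at landmarks withheld from fitting.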